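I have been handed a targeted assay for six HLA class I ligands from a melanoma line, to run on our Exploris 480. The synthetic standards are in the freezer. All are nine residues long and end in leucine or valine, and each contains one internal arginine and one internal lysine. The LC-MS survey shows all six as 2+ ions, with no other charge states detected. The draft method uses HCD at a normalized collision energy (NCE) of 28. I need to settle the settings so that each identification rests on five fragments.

My first question is whether 28 could be far off. That happens when a precursor's charge exceeds its number of arginines, lysines and histidines, leaving the N-terminal amine out of the count. A proton with no basic side chain to hold it seems to make cleavage easy, and a short 3+ ion of that kind can give its best five fragments in the mid-teens.

My peptides each have two charges and an arginine and a lysine to hold them, so none is overcharged. Their hydrophobic C-termini do not change this, since basic residues count wherever they sit. The usual range of 26 to 30 applies, and I will leave 28 in the draft.

The count is only a guide, and a minority of ordinary precursors still gain from tuning, so I will give the standards the routine check.

1. I will infuse them in mixtures whose precursors do not share an isolation window.
2. I will step each 2+ ion from NCE 4 to 42 in twos, collecting five scans per setting in random order.
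3. I will discard precursor-derived ions and fragments shorter than three residues.
4. I will average the repeats, rank the fragments at each energy, and find where the fifth has its greatest absolute intensity, checking that it drops on either side.
5. I will divide that intensity by the fifth-ranked intensity at 30. A ratio of at least 1.5, with p below 0.05 in a one-sided Welch's test, would show a clear benefit and justify an individual setting.
6. I will confirm that 2+ still dominates on the final gradient and record reference spectra at the energies I keep.

Unless that check says otherwise, all six will run at 28.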